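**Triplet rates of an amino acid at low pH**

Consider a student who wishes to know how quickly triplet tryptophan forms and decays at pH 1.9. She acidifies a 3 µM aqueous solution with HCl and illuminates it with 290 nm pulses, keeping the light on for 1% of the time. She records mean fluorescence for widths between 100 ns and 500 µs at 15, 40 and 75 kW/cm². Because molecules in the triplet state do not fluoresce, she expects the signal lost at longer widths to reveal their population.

Her reasoning requires the remaining molecules to keep a constant brightness. In unbuffered acid they do not. Excitation is thought to release the carboxyl proton, replacing a cation of lifetime 1 ns with a zwitterion of lifetime 3 ns. Emission consequently grows over 0.5–10 µs and masks the triplet relaxation at 1–3 µs.

The two processes can be separated by making proton exchange faster. At this pH, its approximate rate is

k = 0.8 µs⁻¹ × (1 + c),

where c is the HEPES concentration in millimolar. With no HEPES, k almost matches the triplet decay rate in air. At 40 mM, exchange takes about 30 ns and scarcely affects the curve. A buffer can therefore be useful well beyond its customary pH range.

The student should prepare her solution in 40 mM HEPES, titrate it to pH 1.9 and repeat the measurements. She should also confirm, at 75 kW/cm², that the curve loses its rise and reaches a stable shape as HEPES approaches 40 mM. Only then should she fit the triplet, radical and slower dark state, using the fluorescence lifetime appropriate to her pH.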